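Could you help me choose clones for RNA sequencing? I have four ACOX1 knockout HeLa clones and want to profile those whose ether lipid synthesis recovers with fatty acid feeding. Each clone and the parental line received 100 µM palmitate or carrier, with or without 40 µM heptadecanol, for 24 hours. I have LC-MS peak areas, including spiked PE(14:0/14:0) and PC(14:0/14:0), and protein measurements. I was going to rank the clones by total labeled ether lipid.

Rank them by recovery of ether phosphatidylethanolamine (PE), or you may discard good clones. When peroxisomal beta-oxidation is missing, palmitate can restore ether PE labeling almost completely while ether phosphatidylcholine (PC) stays flat. A total dilutes that recovery. It also lowers your parental benchmark, because palmitate strongly reduces ether PC labeling in normal cells.

1. Check that PE(O-39:7) is abundant and grows with labeling time.
2. Divide its area by the PE standard's area, multiply by the amount spiked, and divide by mg protein. Use arbitrary units.
3. Subtract the matching value without heptadecanol.
4. Compare each clone with palmitate against itself with carrier, then against both parental conditions.
5. Process PC(O-37:4) separately with the PC standard. Do not reject a clone because this secondary marker fails to rise.

Sequence the clones whose PE marker climbs toward parental levels and whose other labeled ether PE species agree. Keep your present dose and timing for the RNA samples, since evidence for this class difference covers only those conditions.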